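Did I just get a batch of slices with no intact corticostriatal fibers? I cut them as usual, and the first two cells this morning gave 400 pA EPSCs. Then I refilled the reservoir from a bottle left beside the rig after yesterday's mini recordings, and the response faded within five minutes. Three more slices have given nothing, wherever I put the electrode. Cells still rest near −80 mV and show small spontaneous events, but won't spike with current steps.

Your fibers are probably fine. That bottle almost certainly contained TTX from yesterday's minis. Sodium channel block abolishes evoked EPSCs and spiking while sparing resting potential and miniature events, and cut fibers couldn't stop a cell from firing to current injection.

1. Label the bottle as suspected TTX and set it aside for disposal under your lab's toxin procedure.

2. Replace or thoroughly rinse the reservoir and bubbler, then flush the lines and chamber with fresh ACSF for 15 to 20 minutes, without recirculating.

3. Take a slice that has never been on the rig, provided the holding chamber wasn't topped up from the same bottle. Run current steps first, going high enough for a medium spiny neuron, which may need several hundred pA.

4. Once you see spikes, stimulate at this morning's position and intensity. Getting both responses back confirms that the solution was responsible.

If a fresh slice still won't spike, make new ACSF, change the tubing and flush again. If spikes return without EPSCs, check the isolator battery and electrode before blaming the cut.

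The exposed slices may recover, but washout can take 30 to 60 minutes or longer, so I wouldn't use them for data. Anything recorded before the refill is fine to keep. A dedicated, brightly taped TTX bottle will prevent a repeat.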